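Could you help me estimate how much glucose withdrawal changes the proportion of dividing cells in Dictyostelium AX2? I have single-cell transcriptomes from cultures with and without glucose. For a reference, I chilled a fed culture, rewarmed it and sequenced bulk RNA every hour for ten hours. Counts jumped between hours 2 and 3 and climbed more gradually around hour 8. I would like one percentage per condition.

Both percentages depend on which hours define your M/S genes. Start with hours 5–7 against hour 3, omitting hours 0–2. The early jump is tempting, but that division poorly reproduces the normal M/S program. Transcripts also lead division, so growth genes are peaking by hour 3. A list centered there could invert your glucose effect.

Scale each well-detected gene to percentages of its normalized total across time. Bin by peak hour those whose maximum tops their median by over 1.5 median absolute deviations. Separately cluster your fed cells, and settle the windows by hypergeometric overlap of their markers (AUC above 0.8) with the bins, using shared genes as background. Keep genes peaking in the M/S window and significantly above the reference. They should drop after the second division and include few ribosomal genes.

Score both conditions with one cutoff, but report the percentage expressing M/S genes. Glucose-deprived cells can score high while apparently stuck in late G2. This score is unbenchmarked, so check actual cycling with cell counts and a PCNA reporter.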